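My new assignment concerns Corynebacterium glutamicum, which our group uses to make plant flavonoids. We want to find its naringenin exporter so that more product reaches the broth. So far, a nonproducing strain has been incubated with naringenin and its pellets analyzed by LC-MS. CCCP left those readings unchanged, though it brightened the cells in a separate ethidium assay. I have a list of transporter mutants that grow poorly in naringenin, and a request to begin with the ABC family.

I cannot justify that restriction. A CCCP dose sufficient for ethidium may leave another substrate unaffected even when a proton-driven pump is involved. The evidence is slim and comes from mycobacteria, so I need to check here. I will match cell density and incubation time between assays, but a flat result will still mean only no detectable CCCP effect.

First, I will take hits from every family and confirm that knockdown increases naringenin sensitivity. I will deplete each by inducible CRISPR interference, starting with 18–24 hours, beside a non-targeting guide and same-family non-hits.

Losing a membrane protein could simply make the envelope leaky, so my key comparison is with cells that cannot pump. After depletion, half of each culture gets an hour in paraformaldehyde, 4% for LC-MS or 2% for ethidium. These conditions need validating in this species. CCCP must raise ethidium only in live cells, and a known wall defect must raise it in live and fixed cells.

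Next, I will try 20 µM naringenin for four hours, followed by two cold washes. With both signals normalized to an internal standard, A = pellet signal / (initial medium signal × optical density). Because fixation moves the baseline, live and fixed cells each get their own R = A(depleted) / A(undepleted). If biological replicates put R above one only in live cells, I will favor efflux. If both rise, I will suspect permeability without ruling out export. Calcein AM provides a separate check and should stay unchanged for a selective pump.

Last, I will complement with the guide-resistant gene and any operon partner, comparing it with a similarly expressed, predicted inactive mutant. Only active protein should lower accumulation. Growth is a poor readout, since inactive protein can partly restore it.

I must also check whether naringenin uptake or breakdown depends on metabolism, which would spoil the fixed comparison. Redundant exporters could mask a knockdown, and even clean results will not prove direct transport.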